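When you indent a nucleus by FluidFM and read membrane tension from ER Flipper-TR lifetime, it is tempting to treat retraction as the start of recovery. With pyramidal probes, that gets the direction wrong. In adherent HeLa cells, lifetime just after withdrawal rises above its indentation value at the ER, nuclear envelope and contact site. Expect the envelope rise at 50–100 nN, but don't assume it at lower forces. Lifetime also rises after withdrawal from an injection at 150 nN. With sharpened cylinders, it stays level or falls slightly.

One possible explanation is that withdrawing a pyramid stresses the cell again. A delayed change in lipid packing, which the dye senses, fits less well: with pyramids, contact-site lifetime stays flat through a hold of minutes and rises only after retraction.

The two shapes also load cells differently. Cylinders raise lifetime more at the contact site and less in the ER, so analyse the three regions separately.

Whether the rise occurs with other cell types, probe shapes or retraction speeds isn't established, so run a pilot with your own setup:

1. Keep hold time and retraction speed fixed. For nuclear injection in HeLa, a 1 µm/s approach, 150 nN setpoint and 3 min hold work.
2. Image before contact, repeatedly through the hold and immediately after withdrawal. Acquisitions of 18 or 40 seconds capture the rise. Its duration isn't established, so image later too.
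3. Fit a two-exponential reconvolution, fix the short component within each image and use the long one.
4. For each cell and region, subtract the last in-contact lifetime from the first after retraction. Compare this step with the noise and trend during the hold. If lifetime was already climbing, add cells kept indented for the same total time.

To study recovery, use sharpened cylinders, which avoid the withdrawal rise. A 1 µm aperture with a 50° bevel works. The cost is that they deform the nucleus more and puncture at lower force. With them, envelope lifetime dips between 10 and 50 nN, possibly from puncture, so don't assume that the membranes stay intact.

If your pilot shows a step up beyond trend and noise, don't fit it as relaxation. Switch to a sharpened cylinder or, if you need pyramids, run a cylinder of similar stiffness alongside. If lifetime stays level or falls, this effect gives no reason to change probes.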